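**Study guide: what happened before the assay?**

One day alone in a cage can matter to a mouse. C57BL/6J mice that watch others receive tones paired with shocks learn that fear more readily themselves. Observers housed singly from the day before watching, however, freeze less in later training than those kept with cagemates. Nobody knows why.

Marrow from mice lacking certain genes can produce extra bone-resorbing cells in a dish, although deleting those genes after harvest has no detectable effect. Life inside the mutant animal possibly primes the precursors.

Both assays may report partly on where their subjects previously lived.

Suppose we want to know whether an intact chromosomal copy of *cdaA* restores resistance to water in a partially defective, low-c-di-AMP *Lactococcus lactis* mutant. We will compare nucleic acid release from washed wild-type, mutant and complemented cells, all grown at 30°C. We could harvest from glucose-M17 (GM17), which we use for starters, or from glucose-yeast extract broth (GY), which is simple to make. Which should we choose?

This is also a choice about life before the test, whose effects may survive washing.

| Subject | Earlier environment | Later readout |
|---|---|---|
| Mouse | Housing | Freezing |
| Marrow | Donor's body | Bone-resorbing cells |
| Bacteria | Final broth | Lysis in water |

The analogy cannot pick the broth, and simply treating all strains alike is insufficient. As it happens, GM17-grown mutants can withstand water fairly well, probably because growth conditions set their turgor. All three strains might look intact, leaving no defect for the added gene to correct.

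**Choose unsalted GY**, which exposes fragility that GM17, heart infusion or added salt can conceal.

- Maintain strains and grow starters in GM17.
- Make GY with 13.3 g each of yeast extract and glucose, plus 10 mL of 0.1 M K2HPO4, per litre.
- Inoculate at 1:100 and harvest near OD600 0.5.
- Reserve GY with 0.05–0.2 M NaCl for mutant rescue controls.
- Judge complementation only if the unsalted mutant releases more than the wild type.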